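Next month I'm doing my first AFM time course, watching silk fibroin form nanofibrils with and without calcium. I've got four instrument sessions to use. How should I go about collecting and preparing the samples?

I would dry samples onto mica at each time point and image them later in air, so the time course is independent of your bookings.

1. Use session one for a pilot to find the dilution and timescale. Try roughly 1, 5 and 20 µg/mL, aiming for separated fibrils.
2. Split one fresh, centrifuged fibroin batch into tubes with and without calcium, matching pH and temperature. Start with 0, 2, 8, 24, 72 and 168 h, adjusting after the pilot. Pipette gently, because shear promotes assembly.
3. Dilute immediately before placing 20 µL on freshly cleaved mica. Wait two minutes, rinse gently with ultrapure water and dry with nitrogen. Make duplicates and store them covered in a desiccator.
4. Calcium itself changes adsorption to mica, so match its final concentration in both sets during dilution. Include a buffer-only disc to recognise salt deposits.
5. Use tapping mode, taking 5 µm scans at three or more positions, plus 1 µm close-ups. Compare heights, since the tip inflates widths.

Spend sessions two and three on the series, imaging both conditions each time, and session four on key time points from an independent batch. Check the time-zero discs first. If they already show fibrils, suspect an aged stock or assembly during drying, and try fresher, more dilute material.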